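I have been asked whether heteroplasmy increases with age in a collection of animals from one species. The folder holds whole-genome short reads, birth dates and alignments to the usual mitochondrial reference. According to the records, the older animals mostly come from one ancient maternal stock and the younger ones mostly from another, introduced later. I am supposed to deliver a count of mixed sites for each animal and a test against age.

These counts arise when an aligner fits reads from total DNA onto one mitochondrial sequence and a caller tallies disagreements among those retained. Animals from a lineage distant from that sequence can pick up false mixed sites, possibly because real reads drop out and nuclear copies gain share, though that explanation is untested. High depth, strict mapping quality and a 15% threshold won't protect me. Since stock tracks age here, I could manufacture an age trend or hide one.

So every animal needs a reference from its own lineage before I count. I'll assign lineages with a coding-region tree and pick a sound, complete sequence near the base of each. Then I'll run all animals against both, separately and with the same settings. A rank test within each lineage will tell me whether mixed and missing counts rise on the foreign reference.

Only matched counts go into the age analysis. I'll flag outliers afterward and show results with and without them, noting that the surviving calls still lack independent validation.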